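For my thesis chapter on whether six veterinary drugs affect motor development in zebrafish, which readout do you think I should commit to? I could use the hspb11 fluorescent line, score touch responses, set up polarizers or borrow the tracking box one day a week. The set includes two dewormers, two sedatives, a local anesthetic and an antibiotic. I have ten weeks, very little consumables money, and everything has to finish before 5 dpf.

Commit to touch responses, recorded on video. They cost almost nothing, can be run any day, and detect both weakness and spasms. The hspb11 line mainly reports muscle overactivity or stress, so it could miss your sedatives and local anesthetic.

1. Spend two weeks practicing and finding doses. Try tenfold steps from 0.1 to 100 µM, solubility permitting, and go lower for avermectins. Keep DMSO at 0.1% throughout and check the pH.

2. Use the next five weeks for five concentrations per drug plus vehicle, with 12 embryos per group and three independent clutches. Expose from about 6 hpf at 28.5 °C, renewing daily, and dechorionate all groups at 24 hpf.

3. Test at 48 and 72 hpf by touching the tail with fishing line three times, about 15 seconds apart. Film with a phone in slow motion over a ruler, then score response rate and escape distance blind. Tricaine at 160 mg/L makes a cheap positive control.

4. Record survival, edema and body length so you can distinguish motor effects from general toxicity. Account for clutch in the analysis, and don't count repeated touches as independent.

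5. At one effective dose, compare early exposure washed out at 48 hpf with a one-hour exposure ending at the same time. Test both immediately and at 72 and 96 hpf. This matters most for your chapter, because sedation alone isn't altered development. A lasting deficit specific to early exposure supports a developmental effect, although slow drug clearance can mimic one.

That leaves three weeks for repeats and writing. Polarizers are the best addition, since checking the same larvae at 72 hpf reveals muscle disorganization for the price of two filters. Use the reporter if a dewormer is cholinergic, such as levamisole or pyrantel. The tracking box is better for subtle changes in swimming at 4 dpf, but weekly access makes each failed spawning costly, so save it for your two most interesting drugs.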